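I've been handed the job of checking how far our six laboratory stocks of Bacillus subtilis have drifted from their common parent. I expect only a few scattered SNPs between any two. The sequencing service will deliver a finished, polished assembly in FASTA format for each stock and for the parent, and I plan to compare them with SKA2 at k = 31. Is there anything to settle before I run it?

With so few SNPs expected, I can't afford to lose many. SKA2 can lose most of them when it builds from reads at around 20×, because real split k-mers fall below its default minimum count of 5. But my inputs will be assemblies, and the count filter doesn't apply to those. There is no cutoff to choose and no use for `ska cov`. I'll run `ska build` on the seven FASTA files as usual, follow it with `ska distance`, and report each stock's distance from the parent.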